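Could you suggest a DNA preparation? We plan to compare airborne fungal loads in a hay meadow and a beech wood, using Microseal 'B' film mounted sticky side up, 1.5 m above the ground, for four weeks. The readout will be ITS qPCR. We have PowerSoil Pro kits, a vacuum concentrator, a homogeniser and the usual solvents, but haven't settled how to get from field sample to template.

The choice turns on the fact that your sample will arrive stuck to something. It is natural to separate the two first, but every separation is a chance to leave material behind or carry something unwanted along, and the final assay can't tell either from a poor catch.

For you, that separation would mean soaking the film in acetone or ethanol, discarding it, and drying down the liquid. This can cost the entire qPCR signal, making meadow and wood look equally barren. Nobody knows whether the spores stay stuck, the residue goes astray or dissolved glue upsets the purification.

Put the film itself through bead-beating, which recovers roughly as much DNA as spores pipetted straight into the tube. It requires an adhesive that holds together, and yours does.

Cut a piece 3 × 1 cm and fold it loosely, with only the edges touching, so that beads can strike the sticky face. Place it in the kit's bead tube with 800 µL of lysis buffer. Run three 45-second cycles at 4.5 m/s with 15-second pauses, cool on ice, then repeat the set and cool again. Finish the kit protocol and elute in about 36 µL. Before going into the field, confirm recovery by drying known spore loads onto film and comparing them with equal aliquots extracted without it.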